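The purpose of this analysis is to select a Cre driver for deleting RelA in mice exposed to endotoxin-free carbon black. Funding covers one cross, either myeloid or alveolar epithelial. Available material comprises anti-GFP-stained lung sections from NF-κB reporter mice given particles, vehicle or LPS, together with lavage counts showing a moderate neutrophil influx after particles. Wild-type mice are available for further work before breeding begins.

Reporter sections show only cells whose GFP exceeds the detection limit. Mild sterile particles can inflame a lung while leaving every cell type unstained, even when LPS slides are bright. The driver will therefore be chosen by qPCR of purified populations, with no requirement for GFP.

Wild-type mice will receive particles, vehicle or LPS, with four independent preparations per treatment and time. Lavage macrophages will be sorted at 3, 6 and 12 hours. At 12 hours, type II cells will be isolated from dispase digests by removing CD45-positive cells and fibroblasts, then checked for pro-surfactant protein C.

We will measure Cxcl1, Cxcl2, Cxcl5, Tnf, Nfkbia and Nfkbiz. ΔCt is the target Ct minus the mean Ct of Actb and Hprt. Induction is 2^(−ΔΔCt), where ΔΔCt is treated minus vehicle ΔCt within a population.

We will target the population in which several genes rise reproducibly. If neither qualifies, breeding will wait while we consider cells lost during isolation. The knockout itself will test whether the responders initiate inflammation through RelA.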